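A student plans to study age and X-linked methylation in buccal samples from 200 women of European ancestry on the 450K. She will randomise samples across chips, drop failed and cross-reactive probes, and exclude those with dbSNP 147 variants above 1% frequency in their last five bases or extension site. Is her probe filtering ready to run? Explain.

**Model answer:** She relies on an array-wide resource to clean a single chromosome. That fails when the resource omits the chromosome, because unlisted probes are kept by default. The Chen 2013 polymorphic list, unlike its cross-reactive companion, has no X or Y entries, probably reflecting its reference version, and would leave her variant-affected probes in place.

Her variants, however, come from dbSNP 147, which has demonstrated X coverage, and her population is well represented in it. The plan can run as written. She should expect roughly 150–180 X probes to be flagged as polymorphic, and report the version, threshold and removals as usual.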